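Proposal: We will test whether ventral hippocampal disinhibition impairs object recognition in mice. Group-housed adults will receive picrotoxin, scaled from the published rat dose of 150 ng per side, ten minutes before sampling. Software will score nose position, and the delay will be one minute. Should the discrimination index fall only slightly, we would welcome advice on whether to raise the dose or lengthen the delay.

Review: Both options assume that the starting dose is tolerated, an assurance inherited from different animals. When that assumption fails, side effects can lower a performance score, and pushing harder makes the artefact more persuasive. Your software could register a shaking, distracted mouse as one with poor memory, so a higher dose might seem to rescue the project.

In rats, the supposedly subconvulsive 150 ng can produce seizure signs in most animals and reduce sampling without any aversive stress. So can 100 ng. Reports are mixed, and for mice this is only a suspicion, but it needs checking. A longer delay isn't necessarily required to engage the hippocampus either, as dorsal inactivation can impair rats at one minute.

Your next move should be to score the videos by eye for shakes, twitching, wild running and clonic movements, so record from infusion through testing. Compare sample exploration with vehicle, and see whether low indices belong to affected mice. If signs appear, pilot downwards until they vanish and sampling matches controls, then repeat the memory test at that dose.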